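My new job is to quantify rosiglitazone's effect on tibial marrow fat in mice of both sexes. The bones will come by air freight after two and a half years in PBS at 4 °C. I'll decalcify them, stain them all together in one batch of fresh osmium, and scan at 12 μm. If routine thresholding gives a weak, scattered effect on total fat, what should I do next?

The obvious worry is variation between staining runs, but there will be only one run. What I can't take for granted is that samples this old, moved this far, still enclose everything they started with. When some members of a group leak and others don't, the mean sinks and the spread widens, however accurately the remainder is measured.

Here that would mean marrow leaving through the bone wall. Long-stored, flown tibiae can break open along the proximal shaft, although nobody has shown which part of that history, if either, does it. Proximal and total fat then read low, while the distal end looks normal and so can't vouch for the rest. I could mistake damaged bones for mice that hadn't responded, and lose a strong drug effect.

Before touching the threshold, I'll inspect every stack in cross-section, blind to treatment, with the contrast raised to show the cortex. I'll use the raw images, because interpolated outlines can close a breach. I'm looking for a split wall with absent or extruding marrow, since proximal fat can be sparse naturally.

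Next I'll tally ruptures by sex and treatment, and compare ruptured with intact bones within those groups, one region at a time. I expect a proximal shortfall and matching distal values. There's no established correction factor, so I'll rerun the proximal and total analyses on intact bones alone and show the ruptured ones separately.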